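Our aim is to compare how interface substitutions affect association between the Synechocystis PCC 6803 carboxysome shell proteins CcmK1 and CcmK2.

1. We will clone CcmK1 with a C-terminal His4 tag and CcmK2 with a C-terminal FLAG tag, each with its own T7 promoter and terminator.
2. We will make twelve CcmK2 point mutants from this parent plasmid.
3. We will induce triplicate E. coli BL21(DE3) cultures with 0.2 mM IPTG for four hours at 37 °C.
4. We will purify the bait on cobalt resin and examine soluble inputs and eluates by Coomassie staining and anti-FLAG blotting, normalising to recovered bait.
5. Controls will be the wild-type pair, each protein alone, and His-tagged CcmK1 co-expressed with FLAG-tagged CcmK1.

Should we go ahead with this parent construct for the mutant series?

CcmK1 and CcmK2 are very similar, so my first concern is that the plasmid carries two related genes as well as repeated promoters and terminators. BL21(DE3) can recombine such repeats. Yet even one event per ten thousand plasmids per generation would affect well under 1% over thirty generations, unless the deletion gave a strong growth advantage. With a short induction, I doubt this would distort the comparison. The similarity matters more during mutagenesis, when a primer could anneal to the wrong gene and leave an entire clone incorrect.

Next I wonder whether separate transcripts would keep the proteins from mixing. A small protein crosses the cell in a fraction of a second, while making one takes several seconds, so I expect a reasonable chance to form mixed hexamers. Some preference for neighbours from the same transcript is possible, but the wild-type pair and the CcmK1 pair will show whether enough mixing occurs. The short His4 tag also seems adequate, since a hexamer can present several copies to the cobalt.

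T7 expression could bring these proteins to hundreds of micromolar, where mildly weakened interfaces may still assemble. I would therefore read an unchanged pull-down as tolerance under these conditions. The soluble inputs should expose mutants that simply express or fold badly, and CcmK2 alone will reveal sticking to the resin.

The normalisation troubles me more. CcmK1 has about 111 residues and CcmK2 about 103, but adding four histidines to one and eight FLAG residues to the other brings them within a few hundred daltons. They may well run as one Coomassie band. If that band were half prey, a mutant losing half its prey would also lose a quarter of the apparent bait, and would seem to retain two thirds of its association. FLAG may shift migration enough to separate them, but I would not rely on it.

None of this calls for a different parent, and I am fairly confident we should go ahead with it. I would sequence each whole plasmid to confirm that only CcmK2 changed, and measure recovered bait by blotting with an antibody that recognises four histidines.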